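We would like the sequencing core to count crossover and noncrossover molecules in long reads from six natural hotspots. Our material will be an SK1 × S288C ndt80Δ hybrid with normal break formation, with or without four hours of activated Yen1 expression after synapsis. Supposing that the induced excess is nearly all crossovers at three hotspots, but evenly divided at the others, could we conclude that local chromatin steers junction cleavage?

Before we quote, consider that each excess is a net figure from a system with material still passing through it. An intervention can add to a product by one route while starving another, and the net figure conceals the exchange. Sites with more traffic can suffer more distortion.

At the HIS4::LEU2 hotspot, breaks continue during ndt80Δ arrest, and Yen1 looks crossover-specific although it resolves accumulated junctions about evenly. It probably also cuts young intermediates that would have yielded noncrossovers. We can only suspect this at your loci, but your three biased sites might just be those that keep breaking longest, with no difference in cleavage at all.

Please send an uninduced time course first, so we can see where noncrossovers are still accumulating. For the main experiment, we suggest a REC104-FRB anchor-away hybrid. Let junctions form until 80–85% of cells are fully synapsed, stop new breaks with 1 µg/mL rapamycin, and induce only when products have plateaued at all six sites, which may take longer than the usual hour. Send samples from induction and harvest, and we will test whether the gains still differ among hotspots.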